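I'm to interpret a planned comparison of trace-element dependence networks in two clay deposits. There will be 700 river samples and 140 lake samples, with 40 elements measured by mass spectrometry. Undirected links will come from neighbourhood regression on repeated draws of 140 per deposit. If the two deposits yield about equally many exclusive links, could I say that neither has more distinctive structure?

Equal draws look fair, yet only one side pays for them. When a large sample is pared down, its subtler relationships slip below detection, so a tally mostly counts the strong ones.

The river clay could hold many modest links of its own that 700 samples would expose and 140 would miss. Similar counts would describe only what is visible at 140, and I might dismiss real river chemistry. Full-size counts wouldn't be comparable either, as faint shared links would inflate the river's.

I'll report two candidate rankings instead. The rule I know comes from causal networks, so I need simulated deposits with known links to see whether it also gives the better AUROC here. If it does, river-only links get scored by bootstrapping at 700 and 140 and taking river minus lake frequency. Lake-only links get the lake bootstrap frequency minus that from river subsets of 140, drawn without replacement.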